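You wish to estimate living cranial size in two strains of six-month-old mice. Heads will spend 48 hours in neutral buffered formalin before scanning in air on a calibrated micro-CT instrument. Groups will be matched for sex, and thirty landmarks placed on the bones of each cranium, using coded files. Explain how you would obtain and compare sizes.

**Model answer:** Observer bias is the natural concern, but coding the files conceals the strain. Living size is also being inferred from preserved material, which misleads when the measured structure is soft enough to contract during processing. Embryonic mouse heads can lose 26–27% linearly in Bouin's, more than the commonly assumed 10–20%, calling for division by about 0.735. Embryologists should check that locally, as laboratories differ. Formaldehyde–glutaraldehyde limits the loss to about 2–8%, without guaranteeing shape in air.

Here, however, the landmarks lie on adult bone. Its mineral makes it rigid, and two days in neutral formalin does not decalcify it, so it will neither shrink appreciably nor sag.

I would therefore use the scanned coordinates directly. For each cranium, I would calculate centroid size, the square root of the summed squared distances of landmarks from their centroid, and report the uncorrected strain means and their difference with confidence intervals.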